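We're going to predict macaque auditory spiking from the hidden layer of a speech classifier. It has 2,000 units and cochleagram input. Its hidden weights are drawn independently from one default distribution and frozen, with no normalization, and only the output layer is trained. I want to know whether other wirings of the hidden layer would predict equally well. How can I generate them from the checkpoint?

Making controls by rearranging a finished model can introduce damage of its own. With learned weights, shuffling can erase stimulus information, probably because training has made them large enough to saturate units when misplaced. That is why training benefits are measured against default initialization, checked with a linear fit to the input.

But this requires weights that training has changed, and your hidden weights are still the original draws. Permuting independent values from one distribution gives a matrix statistically equivalent to a new initialization.

Go ahead and shuffle the hidden weight matrix. Refit the same regression for each permutation, and see where your original wiring falls among the scores.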